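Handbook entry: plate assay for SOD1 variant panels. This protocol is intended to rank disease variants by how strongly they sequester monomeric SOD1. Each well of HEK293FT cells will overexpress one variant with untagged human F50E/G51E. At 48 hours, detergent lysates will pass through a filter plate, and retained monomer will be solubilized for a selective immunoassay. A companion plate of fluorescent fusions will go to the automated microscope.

1. Before screening, express the exact monomer alone, beside wild type and A4V. Compare retained signals and pellet-to-supernatant ratios over three repeats under screening conditions. Untagged F50E/G51E alone pellets about as heavily as A4V by 48 hours, so every well could resemble a hit. This may reflect failure to dimerize or sensitivity of the substituted protein to detergent.

2. Never let the microscope replace step 1, because the human fusions look soluble.

3. If the baseline is high, test whether lower expression brings it down. Score induced insolubility only for a rise from near wild type at matched total DNA.

4. If it remains high, run wells with and without each variant at 24 and 48 hours. Avoid subtracting a constant blank, since G85R lowers insoluble monomer at the earlier time.

5. Seek association separately, for example as retention in inclusions after 30 minutes in 0.1% saponin before fixation. Image single fusions and exchange tags, because tag-dependent capture is inconclusive.

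While monomer-only wells read far above wild type, advance only variants with independent evidence of association.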